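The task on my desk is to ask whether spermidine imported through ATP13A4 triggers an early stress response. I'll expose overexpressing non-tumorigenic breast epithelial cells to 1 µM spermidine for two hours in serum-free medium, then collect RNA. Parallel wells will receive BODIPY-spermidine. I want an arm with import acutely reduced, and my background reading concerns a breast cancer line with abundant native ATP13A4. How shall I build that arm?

The familiar fear is that serum amine oxidase will turn spermidine into stressful by-products, but my medium contains no serum. What needs more thought is that I'd be choosing a tool from one cell's literature to establish causation in another. If a drug works through machinery peripheral to the protein I care about, its effect may stay behind with the original cell. My blocked arm would then be blocked in name only.

Reading would lead me to benzyl viologen. It does cut native uptake in the cancer line, but uptake in these overexpressers carries on regardless, possibly because the drug affects a cell-dependent stage of delivery to the pump. Spermidine would still enter, any response to it would persist, and I might decide that import was unnecessary.

The better choice is MGBG, a rival substrate that does reduce ATP13A4-driven uptake in this background. I'll add it at 10 µM, 30 minutes ahead of spermidine, and use the fluorescent wells to measure how much import remains in my medium. Because it also inhibits S-adenosylmethionine decarboxylase, and overexpressers tolerate it poorly, I need MGBG-only RNA samples and viability counts. Parental cells and the dead D486N pump will go through the same treatments. I'll attribute a response to ATP13A4-driven import only if it requires the active pump and weakens as MGBG brings uptake down.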